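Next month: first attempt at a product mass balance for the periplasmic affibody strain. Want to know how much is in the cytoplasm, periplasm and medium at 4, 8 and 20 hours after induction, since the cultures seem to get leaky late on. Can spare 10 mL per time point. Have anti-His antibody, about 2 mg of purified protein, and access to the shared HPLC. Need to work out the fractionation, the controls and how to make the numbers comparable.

I'll split fresh cells by osmotic shock and quantify every fraction by anti-His Western against my purified protein. At each time, I'll record OD600 and culture volume, freeze 1 mL of whole broth as the total, and process duplicate 4 mL portions immediately, since freezing causes leakage.

I'll spin at 4,000 g for 10 minutes and keep the medium. Pellets get 10 minutes in 30 mM Tris pH 8, 20% sucrose and 1 mM EDTA (1 mL per 10 OD units), a spin, then 10 minutes in equal ice-cold 5 mM MgSO4 and another spin. Both supernatants count as periplasm. Sonicating and spinning the remainder separates cytoplasm from insoluble material.

Controls will be uninduced cells, spiked medium, and markers in every fraction: MBP or beta-lactamase, if expressed, for periplasm and GroEL for cytoplasm. Periplasmic marker alone in the medium means leakage, while GroEL too means lysis.

Affibodies are small, so I need tricine gels, 0.2 µm membrane and a short transfer, with roughly 5 to 100 ng standards on each blot. HPLC can cross-check the medium and shock fractions, or take over for them if blots are too variable.

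Recording every fraction's volume lets me report mg per liter of original culture, per OD and as percent of total, aiming for 80 to 120% closure. I'll rehearse on one spare culture this month.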